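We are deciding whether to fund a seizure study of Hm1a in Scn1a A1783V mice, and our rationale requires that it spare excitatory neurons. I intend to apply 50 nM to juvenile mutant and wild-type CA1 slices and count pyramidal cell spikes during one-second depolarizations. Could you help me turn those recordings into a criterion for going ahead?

Counting spikes during long depolarizations can make affected pyramidal cells look spared. Instead, set a synaptic stimulus to evoke spikes on half the trials and keep it constant through wash-in. Wild-type probability rises, presumably because threshold falls.

In A1783V pyramidal cells that test also misses Hm1a, so your deciding measurement is threshold, taken where dV/dt reaches 10 mV/ms during 10 ms rheobase pulses. Expect a drop of a few millivolts relative to time-matched vehicle. If your mutant group shows it, rewrite the rationale before funding the study.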